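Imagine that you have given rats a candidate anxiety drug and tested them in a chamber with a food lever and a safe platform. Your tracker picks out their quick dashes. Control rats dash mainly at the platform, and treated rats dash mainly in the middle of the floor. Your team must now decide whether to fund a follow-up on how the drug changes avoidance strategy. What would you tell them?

I would ask to see the second before and the second after every dash. A speed detector keeps only the fast portion of a movement, often less than a body length. Two rats can make the same trip from lever to platform, one hurrying midway and the other at the finish, and receive different labels. You could end up funding work on a change of route that never happened.

So plot each longer path, using three colors for before, during and after. Ask whether it touches the lever, the platform, both or neither, and ask the same of the dash alone. Fit a multilevel multinomial model to each version, allowing for differences among rats, and present both sets of predicted probabilities.

If the groups converge, the drug may just alter where rats hurry. If they stay apart, different routes become more plausible.

Of course, longer paths touch more zones anyway, so compare equally long stretches without dashes, matched for rat, cue period and starting zone. And since one second is only a working choice, try half and double before you commit the money.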